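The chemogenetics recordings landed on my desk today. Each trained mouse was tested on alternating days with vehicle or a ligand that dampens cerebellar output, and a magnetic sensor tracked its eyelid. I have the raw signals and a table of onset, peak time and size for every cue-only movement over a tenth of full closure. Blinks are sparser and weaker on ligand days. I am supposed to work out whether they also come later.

My first thought is a paired test, but using each mouse as its own control won't protect me. Stray lid movements cross that low threshold at arbitrary times. When learned blinks dwindle, strays fill more of the table and drag average onset and peak toward mid-window.

So I need trial size in my main model, fitted to each latency separately:

`latency ~ treatment + amplitude + factor(day) + (1|mouse) + (1|mouse:day)`

I'll leave amplitude raw, since centering it within treatment would preserve the very imbalance I'm worried about. Before fitting, I'll plot size against latency for both treatments and look for a low band stretching across the window. A bend calls for a spline, and if the sizes hardly overlap, I can't trust the adjustment.

Next I'll hide the treatment labels, set a threshold above that band and refit. A delay surviving among big blinks of comparable size would persuade me, whereas one that fades might just be weak responding. The ligand could truly change size and timing together, so I'll show the unadjusted estimate as well, with confidence intervals for both.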